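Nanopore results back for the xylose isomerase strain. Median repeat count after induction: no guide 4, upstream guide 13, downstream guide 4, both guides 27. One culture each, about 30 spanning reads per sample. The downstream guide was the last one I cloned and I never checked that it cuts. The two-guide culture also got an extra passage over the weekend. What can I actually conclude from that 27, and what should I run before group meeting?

You can conclude that this culture carries substantially expanded arrays, but not yet that the second guide helped. The 27 comes from a single culture that had extra generations, and expansion can speed up as arrays lengthen. If the weekend passage was on xylose, selection for more copies could have contributed too. Thirty reads describe that one culture reasonably well, but they aren't biological replicates.

The downstream result of 4 doesn't settle whether that guide cuts. It could be inactive, nick weakly, or nick well in a position that doesn't drive expansion alone. Real cooperation is plausible, because a guide that does almost nothing alone can multiply the effect of a strong one on the other flank. Keep it for now, since a stronger replacement could make the pair worse. Still, the upstream guide plus extra time and culture variation could explain everything.

Before the meeting, I'd first start all four strains from uninduced stocks, with three independent cultures each and identical passages in medium without xylose. Record ODs to count generations, and take qPCR samples at day 0, your original endpoint and one passage later. If the upstream guide alone approaches 27 after that passage, time explains it. If the pair wins consistently at matched generations, the benefit is real, and it's synergy if its gain per generation exceeds the two solo rates added together. If you only have a day, qPCR any saved pre-weekend sample.

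On the same day, test the downstream guide. Sequence its cassette and the genomic target, then transform it with ordinary Cas9 and no repair template, alongside the upstream guide and an empty vector. A large drop in colonies indicates cutting, and takes two or three days to see. A weak but useful guide may kill poorly, and repair through nearby repeats can soften the killing, so follow a negative or ambiguous result with an in vitro digest of a target amplicon.

For the slide, plot every read's repeat count, counting only reads anchored in both flanks, and note that long arrays are undersampled. I'd say, "The upstream guide gave expansion, and the pair reached 27 in one culture with an extra passage; a matched repeat is next." Streak and freeze that culture now, since it may already contain the strain you want.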